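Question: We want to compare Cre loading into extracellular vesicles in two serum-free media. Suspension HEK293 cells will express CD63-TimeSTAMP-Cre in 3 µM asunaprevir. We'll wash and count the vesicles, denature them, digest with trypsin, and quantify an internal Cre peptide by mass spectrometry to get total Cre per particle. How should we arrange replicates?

Best answer: Serum particles often distort such counts, but neither medium contains serum.

You are also inhibiting a processing step during packaging, and such steps can't be assumed to recover on washing. This one doesn't: vesicles made in asunaprevir keep nearly all their Cre attached to CD63, for reasons still unknown. People who need free cargo should therefore produce without the drug.

To mislead you, though, that failure would have to change your signal. Fused and free Cre each yield one copy of your peptide, so the total is the same whether or not the linker cuts after isolation.

Start with three or four independent transfections on separate days, running both media each day. Randomise injection order, average repeat injections, and compare the media within days. Keep the asunaprevir and the washes as planned.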